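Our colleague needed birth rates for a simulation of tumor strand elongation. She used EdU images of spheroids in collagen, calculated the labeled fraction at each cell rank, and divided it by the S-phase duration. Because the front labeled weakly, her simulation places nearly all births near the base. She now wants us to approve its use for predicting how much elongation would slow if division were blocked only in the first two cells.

The prediction should wait, because these rates assume that cells divide where they replicate. If G2 cells advance past their neighbors, rear replication supplies front divisions. Her simulation would then underestimate how many births the block removes.

She should first plot G2/S by rank, counting cells with cytoplasmic cyclin B1 and no phospho-histone H3 against EdU-positive cells. Two-color FUCCI would lump these together. Drift is supported if the ratio rises tipward and EdU-negative G2 cells lie ahead of positive ones immediately after pulses of 15 to 120 minutes.

Birth rates should come from live divisions per cell-hour. She should also align roughly a hundred tracks at mitosis to estimate signed G2 velocity relative to the tip. The revised simulation needs separate phases, random movement, that G2 velocity, and cycle entry fitted to EdU. It should reproduce the observed division positions before she simulates any block.

Support for drift varies between laboratories. Whether her leaders actually outdivide followers depends on her own S gradient, drift speed, and G2 duration.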